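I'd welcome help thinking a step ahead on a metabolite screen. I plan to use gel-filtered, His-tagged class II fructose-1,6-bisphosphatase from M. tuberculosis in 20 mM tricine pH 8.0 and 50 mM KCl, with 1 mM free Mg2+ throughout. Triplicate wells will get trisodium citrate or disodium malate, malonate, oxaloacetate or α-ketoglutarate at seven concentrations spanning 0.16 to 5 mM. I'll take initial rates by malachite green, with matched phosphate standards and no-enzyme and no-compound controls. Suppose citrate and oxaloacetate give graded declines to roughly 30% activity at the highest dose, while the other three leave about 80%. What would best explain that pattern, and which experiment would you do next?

If this screen misled despite clean controls, the first suspect would be magnesium chelation, which neither phosphate standards nor blanks reveal. Citrate at 5 mM would remove most of 1 mM total Mg2+. Here, however, free Mg2+ is held at 1 mM, so the compensation would have to be badly wrong. The pattern also argues against depletion, since malonate binds magnesium at least comparably to oxaloacetate yet inhibits little.

Sodium is another unseen variable for a cation-sensitive phosphatase. The disodium salts all contribute 10 mM at the top dose, which might explain the shared 20% decline, but cannot explain oxaloacetate's additional effect. Citrate's 15 mM would require an implausibly steep response.

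Oxaloacetate also decarboxylates to pyruvate, a reaction assisted by divalent metals. With fresh solutions and short initial-rate assays, the loss should be modest and would more likely understate potency than create inhibition.

The best explanation is therefore direct, selective inhibition by citrate and oxaloacetate, with half-inhibition at roughly 2 to 3 mM. The next experiment is to vary fructose-1,6-bisphosphate from below to well above its Km at several concentrations of each inhibitor, keeping free Mg2+ at 1 mM and sodium matched. A raised apparent Km with unchanged Vmax would suggest competition with substrate, whereas a lowered Vmax would support a separate site. Allostery would then need structural or mutational confirmation.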